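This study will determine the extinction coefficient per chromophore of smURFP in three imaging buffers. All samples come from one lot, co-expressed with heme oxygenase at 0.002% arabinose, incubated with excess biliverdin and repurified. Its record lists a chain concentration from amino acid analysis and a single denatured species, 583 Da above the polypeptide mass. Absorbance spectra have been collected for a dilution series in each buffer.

Chromophore concentration will be taken as equal to chain concentration. That equality fails when a preparation contains many empty chains, as can happen after strong induction, when protein synthesis probably exceeds the biliverdin supply. Dividing absorbance by total protein would then understate the coefficient. This lot, however, shows only the mass of a chain bearing one biliverdin, consistent with how it was prepared. No occupancy correction, inducer comparison or further loading is needed.

The standard Beer-Lambert analysis will therefore be used. We will subtract the matching buffer blank from each spectrum and read the absorbance at the far-red maximum, keeping readings within the linear range of the instrument. For each buffer, absorbance will be regressed on molar chain concentration, and the slope divided by the path length in centimeters will give the coefficient. Residuals and intercepts will be inspected for dilution or baseline errors.

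Reported uncertainties will combine the error of the fit with that of the amino acid analysis. Buffers will be compared by ratios of slopes, in which the shared stock concentration cancels.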